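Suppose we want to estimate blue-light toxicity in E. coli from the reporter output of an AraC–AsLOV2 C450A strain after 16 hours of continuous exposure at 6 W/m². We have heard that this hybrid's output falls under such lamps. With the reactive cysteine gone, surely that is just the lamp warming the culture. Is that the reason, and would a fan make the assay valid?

Reporter output reflects both the cells' capacity for expression and the activity of the regulator. This regulator is active in darkness and switches off under the proposed exposure, despite C450A.

The favored interpretation is that lengthy illumination brings the domain into its lit state. Heat could contribute, since going from 37 °C to 41 °C also turns the hybrid off, but it is doubtful that heat accounts for everything. A fan therefore cannot be counted on.

Write background-corrected output per cell as F = kHA, where k is a constant, H is expression capacity and A is regulator activity. Dividing an exposed culture by its foil-wrapped duplicate gives:

R = (H_light/H_dark) × (A_light/A_dark).

Thus 1 − R measures harm only when A stays constant. Here A falls, so even healthy cells would look damaged.

To separate the terms, grow the hybrid and insert-free AraC, each exposed and wrapped, for all 16 hours. Provided light stresses both strains equally, R_hybrid/R_insert-free isolates the insert's response. Use the insert-free strain for the toxicity assay, and report 1 − R_insert-free as the general loss of expression.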